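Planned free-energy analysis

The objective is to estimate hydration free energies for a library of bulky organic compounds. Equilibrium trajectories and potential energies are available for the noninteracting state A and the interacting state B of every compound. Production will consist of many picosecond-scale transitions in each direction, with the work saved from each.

Linear coupling expels water late, so we will combine soft-core interactions with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

End-state means μ and standard deviations σ of U_B − U_A will fix the moving offset, E = (1−λ)μ_A + λμ_B, and the starting value s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s draws lagging configurations toward E, so cavities form earlier and less work is lost. Work will include the offset's motion, and μ_B will be added to the A-to-B Bennett estimate. Since evidence spans one force field, pilots will check dissipation against linear coupling.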